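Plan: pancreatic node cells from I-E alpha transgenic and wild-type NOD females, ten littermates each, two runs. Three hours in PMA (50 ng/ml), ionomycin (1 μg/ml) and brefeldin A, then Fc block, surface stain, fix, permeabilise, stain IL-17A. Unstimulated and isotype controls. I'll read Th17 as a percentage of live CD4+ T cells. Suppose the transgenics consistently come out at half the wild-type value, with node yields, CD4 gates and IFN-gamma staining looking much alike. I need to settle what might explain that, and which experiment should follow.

I wonder first about the denominator. Halving the percentage by dilution alone would require roughly twice as many CD4 cells, which similar node yields and CD4 gates argue against.

Then I consider what else the reagents do. PMA lowers surface CD4, and ionomycin with brefeldin A can kill some cells, but the loss would have to remove half the IL-17 producers in just one genotype. That seems unlikely with similar gates and IFN-gamma staining. Fixation and permeabilisation can raise background or dull epitopes, but they act on both groups alike, and the controls would expose background. Fc block has no evident reason to affect I-E-bearing samples differently.

I therefore read this as a real reduction in Th17 cells in the pancreatic nodes. I-E could alter thymic selection, favour regulatory T cells, or change peripheral priming, perhaps through gut microbes, although shared mothers and cages would make inherited flora a weak explanation.

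Next I would transfer the same labelled, naive, islet-specific BDC2.5 CD4 cells into both genotypes and measure IL-17A, RORγt and Foxp3 in pancreatic and mesenteric nodes, with absolute counts. Fewer donor Th17 cells in transgenic hosts would implicate the peripheral environment, prompting regulatory-cell depletion or microbiota transfer. Equal differentiation would point towards the endogenous repertoire, which thymic chimeras could test.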